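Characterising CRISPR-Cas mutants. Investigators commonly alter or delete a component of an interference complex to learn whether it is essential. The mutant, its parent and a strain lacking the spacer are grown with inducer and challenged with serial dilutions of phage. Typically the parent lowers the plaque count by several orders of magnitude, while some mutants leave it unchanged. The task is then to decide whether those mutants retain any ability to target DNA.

A large parental effect does not guarantee sensitivity to weak activity. Plaques arise through repeated infection, which is thought to mask partial defence, so use transformation even though its range is smaller. Induce expression before preparing at least three competent batches, and give separate aliquots empty, target and escape-mutant plasmids. Calculate I = log10(empty efficiency / target efficiency), subtracting the no-spacer value. A reproducibly positive I, with escape transforming like empty, demonstrates residual interference. Because few cases support this advantage, confirm it in a new system using a variant known to be weakened.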